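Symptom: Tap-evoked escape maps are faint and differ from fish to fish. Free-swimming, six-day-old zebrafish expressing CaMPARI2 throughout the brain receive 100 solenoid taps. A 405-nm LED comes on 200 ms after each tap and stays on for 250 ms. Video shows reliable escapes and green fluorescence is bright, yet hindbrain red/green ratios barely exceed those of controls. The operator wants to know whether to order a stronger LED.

The telling detail is the 200-ms onset. It catches the end of the movement, but CaMPARI2 converts best considerably later, probably because calcium must build and the protein is slow to become convertible. Change the trigger before buying anything.

1. Move pulse onset to 750 ms after the tap, keeping the 250-ms width. If you need a narrower window, use 125 ms starting at 625 ms and expect smaller fold changes.
2. Keep 100 taps, spaced about 45 s apart, and measure irradiance at the dish. About 1.1 W/cm² is sufficient.
3. Tap the controls too, ending their flash as the tap arrives. Confirm that both groups escape equally often.
4. Score each atlas region as log2(R / median control R), with R the red/green ratio. Auditory and reticulospinal areas should be among the leaders.

This fix may not suit every rig, since reports from different labs are mixed. Verify it with roughly ten fish each at 250, 500, 750 and 1,000 ms, judging regions chosen in advance.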